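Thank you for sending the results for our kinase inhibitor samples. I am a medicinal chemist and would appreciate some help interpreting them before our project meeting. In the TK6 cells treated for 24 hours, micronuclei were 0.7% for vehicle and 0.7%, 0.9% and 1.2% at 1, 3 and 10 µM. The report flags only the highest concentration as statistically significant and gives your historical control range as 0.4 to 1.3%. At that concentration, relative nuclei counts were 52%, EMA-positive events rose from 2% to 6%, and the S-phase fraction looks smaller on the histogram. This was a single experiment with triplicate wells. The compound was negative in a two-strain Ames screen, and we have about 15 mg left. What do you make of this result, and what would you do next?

I would call this equivocal, with fairly low concern. The 1.7-fold rise stays within our historical range and is significant only where cell numbers are halved. More dying (EMA-positive) cells and fewer in S phase suggest toxicity or on-target arrest, and apoptotic debris can register as micronuclei. However, a negative Ames cannot exclude chromosome damage or loss.

I would repeat at 3, 5, 7.5, 10 and 12.5 µM, with and without 24 hours of recovery, since arrested cells must divide to form micronuclei. Slowed cells may also need longer to divide with the compound present, so as a precaution I would add a 48-hour exposure plus recovery, lowering concentrations if needed to keep cytotoxicity near 50% at most. About 2 mg should suffice.

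A flat repeat on all three schedules would support a negative call under these conditions. If any shows a rise, we should confirm it by microscopy, with centromere staining to distinguish breakage from chromosome loss, which generally allows a safety margin. Meanwhile, check your selectivity data for Aurora, PLK1 and MPS1.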